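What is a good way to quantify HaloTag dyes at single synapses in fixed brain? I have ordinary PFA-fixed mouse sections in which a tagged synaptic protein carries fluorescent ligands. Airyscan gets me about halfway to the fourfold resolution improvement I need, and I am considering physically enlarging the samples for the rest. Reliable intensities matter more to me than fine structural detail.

Anchor lightly, embed in a high-acrylamide, low-acrylate gel, and expand directly in pure water without protease or hot SDS.

Those treatments are standard, but twofold expansion in this gel does not need them. Your ligand stays only if its protein stays, and cleaving or denaturing the protein can free it and lower your readings. How much would be lost has not been established. You also needn't hold the gel back with PBS, since unsoftened sections level off at around twofold in water, normally without cracks.

Begin with an hour of anchoring in acryloyl-X at 0.033 mg/ml in PBS. Move the sections to PBS containing acrylamide at 2.7 M, sodium acrylate at 0.2 M, bis-acrylamide at 0.2 mg/ml, APS and TEMED at 2 mg/ml each, and 4-hydroxy-TEMPO at 20 µg/ml. Shake for half an hour on ice, then polymerize in chambers for an hour at 37°C. Cut away spare gel and wash in three changes of room-temperature pure water, allowing an hour per change.

Lay each sample in a glass-bottom well, surround it with four spots of silicone grease and flatten it with a coverslip. Precoating with 0.2 mg/ml poly-L-lysine plus 1:500 Photo-Flo helps if it slides. Use Airyscan with a 40×/1.2 water lens and roughly 57 × 57 × 230 nm voxels. After channel registration, segmentation and local background subtraction, calibrate each dye against standards imaged the same way before adding or comparing colors.

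Water has not worked for everyone, and nobody has isolated why some recipes crack, so follow this one as a whole and trial a single section. Measure landmarks before and afterward, look for warping or splits, and compare total background-corrected fluorescence in corresponding areas. The volume grows about eightfold, so fainter voxels alone don't show loss.

Softening may still be necessary for heavily fixed or tough specimens, or larger expansion factors. Validate nanoscale isotropy separately if you later measure shapes.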